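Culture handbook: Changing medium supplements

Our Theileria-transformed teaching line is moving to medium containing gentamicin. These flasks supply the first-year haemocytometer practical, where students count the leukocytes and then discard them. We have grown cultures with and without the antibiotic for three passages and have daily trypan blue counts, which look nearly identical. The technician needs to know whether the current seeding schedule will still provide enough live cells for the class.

Comparing live-cell counts is standard, though it can miss antiparasitic effects: leukocytes may grow normally for days despite parasite losses comparable to buparvaquone's. Declaring a drug inactive therefore takes parasite counts. This class needs only live leukocytes, so proceed as usual.

1. Select counts from exponential growth, because crowding distorts rates.
2. Calculate doubling time as elapsed time × ln(2) / ln(final count / initial count), which allows for unequal seeding.
3. Keep the schedule if doubling times and viability agree within normal flask variation, since these determine the supply.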